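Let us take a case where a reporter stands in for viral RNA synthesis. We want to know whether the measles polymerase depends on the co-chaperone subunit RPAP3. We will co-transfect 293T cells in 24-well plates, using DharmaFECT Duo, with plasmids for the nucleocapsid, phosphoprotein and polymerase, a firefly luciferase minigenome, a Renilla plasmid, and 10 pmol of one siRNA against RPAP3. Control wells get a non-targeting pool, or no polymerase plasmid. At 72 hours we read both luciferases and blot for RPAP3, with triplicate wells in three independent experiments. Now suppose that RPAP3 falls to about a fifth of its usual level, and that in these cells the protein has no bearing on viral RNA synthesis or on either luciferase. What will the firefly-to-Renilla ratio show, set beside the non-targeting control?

I start with what a dual-luciferase minigenome assay relies on: readily transfected cells that take up several plasmids together, firefly expression that depends on the viral polymerase, and a Renilla signal that tracks delivery and general expression. 293T cells suit this well, and the wells without polymerase will reveal any firefly background. By the stated assumption, losing RPAP3 affects neither viral RNA synthesis nor either luciferase, so the knockdown itself cannot move the ratio.

I do wonder whether the single siRNA could silence something else. Ten picomoles in roughly half a millilitre is about 20 nM, an ordinary dose at which seed matches can modestly lower other transcripts. To shift the ratio appreciably, though, this sequence would have to hit a viral or reporter transcript, or deplete a host factor that limits one reporter much more than the other. General effects on growth or translation should largely divide out. A selective hit is possible, but nothing here suggests one. It would merit a second siRNA or a rescue if a difference appeared, but it gives me no reason to predict a difference.

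I therefore expect the firefly-to-Renilla ratio to be about the same as in the non-targeting control, near 100% within experimental scatter, with both far above the wells lacking polymerase. The blot will show RPAP3 at about a fifth of normal, and the reporter will correctly show no dependence on it at that level of depletion.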